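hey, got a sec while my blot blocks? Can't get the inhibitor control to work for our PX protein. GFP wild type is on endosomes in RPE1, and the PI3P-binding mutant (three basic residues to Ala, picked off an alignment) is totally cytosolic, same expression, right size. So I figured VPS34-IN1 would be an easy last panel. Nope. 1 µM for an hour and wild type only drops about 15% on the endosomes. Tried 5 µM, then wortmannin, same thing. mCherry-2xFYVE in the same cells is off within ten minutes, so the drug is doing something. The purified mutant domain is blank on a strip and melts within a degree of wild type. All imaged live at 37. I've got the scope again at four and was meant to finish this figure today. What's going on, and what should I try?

My best bet is that your protein doesn't depend mainly on PI3P to stay on endosomes, and the triple mutant removes something else too. The FYVE control shows the drug works, and the melt argues against misfolding, but a folded domain can still have lost two functions. One of your residues may bind PI3P while another holds a protein partner that does most of the recruiting. They could also bind another phosphoinositide or acidic membrane generally.

The second possibility is that PI3P is needed for recruitment, but the protein leaves very slowly once assembled. The mutant would never arrive, while wild type already there would sit through your hour of drug. A resistant PI3P pool is less likely with FYVE gone, so I wouldn't raise the dose again.

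At four, do FRAP on wild type after 30 minutes in DMSO or 1 µM VPS34-IN1. Pick dim cells where FYVE has come off in the drug, bleach whole endosomes in about ten cells per condition, and follow for five to ten minutes. Recovery in drug means new protein arrives without PI3P, pointing to another anchor. Recovery only in DMSO means PI3P supports recruitment. If neither recovers, exchange is slow and an hour may be too short, so put a dish in drug now, with a DMSO partner, to look at after three or four hours. Endosomes will swell, so measure membrane over cytosolic intensity rather than counting spots.

If it looks like another anchor, map the three residues onto an AlphaFold model and make the single mutants. Test each beside wild type for localisation, lipid binding and pulldown of candidate endosomal partners, using both full-length protein and the isolated PX domain. One that loses PI3P binding but keeps the partner and still localises, and another that does the reverse, would separate the two functions, though not every domain splits so cleanly. Confirm any partner by knocking it down and looking for loss of wild type from endosomes. Also compare your purified domains on liposomes containing PI3P, PI(3,4)P2, PI4P or just phosphatidylserine, since strips are unreliable for specificity.

You can still finish the panel today by showing the 15% drop beside the FYVE control. Just say that localisation is lost in the triple mutant and largely resists acute PI3P depletion. Label the mutant by its substitutions, since "PI3P-binding mutant" implies that is all it has lost.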